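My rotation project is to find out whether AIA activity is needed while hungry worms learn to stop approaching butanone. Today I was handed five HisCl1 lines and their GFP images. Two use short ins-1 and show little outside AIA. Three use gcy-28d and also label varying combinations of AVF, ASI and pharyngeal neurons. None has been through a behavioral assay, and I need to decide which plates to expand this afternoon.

Most people would expand the tidiest line and throw out the rest. But if those worms learned on histamine, I could not exclude AIA. Other cells might compensate, or the driver might silence too weakly, and the evidence does not yet separate those explanations.

I will therefore also keep the gcy-28d lines that consistently label AIA plus other cells. Each gets 90 minutes of food-free conditioning, crossing 1 mM butanone or none with 10 mM histamine or none, followed by three washes and drug-free testing. I want a line whose learning fails only on histamine, judged by the ANOVA interaction, while untrained attraction holds.

Specificity comes afterward. Into that line I will inject equally concentrated sense and antisense HisCl1 plasmids under long ins-1, releasing AIA while the other cells stay silenced. The question is whether learning reappears. A matching knockdown of GFP will check for spread, though dim ASI may stay ambiguous.

Rescue would let me say that a circuit containing AIA is needed during training, even if both tidy lines learn perfectly.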